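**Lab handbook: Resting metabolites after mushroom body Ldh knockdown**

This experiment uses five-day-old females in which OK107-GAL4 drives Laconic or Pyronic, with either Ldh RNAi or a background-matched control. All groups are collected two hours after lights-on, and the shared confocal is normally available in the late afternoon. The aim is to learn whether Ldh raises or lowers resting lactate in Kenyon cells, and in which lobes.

Use fixed brains for this comparison. Although fixation might seem certain to erase a metabolite signal, both sensors retain relative differences after a brief cold fix. Imaging live would spread collection across the day.

1. **Dissect in PBS.** Keep the delay before fixation short and equal, because metabolism continues in the dish.
2. **Fix in ice-cold 4% paraformaldehyde for 40 minutes.** The working range is 30 to 45 minutes, but a single duration keeps any fixation effect equal across groups.
3. **Prepare response controls.** Bathe extra fresh Laconic brains in 40 mM lactate or PBS alone, then process them identically. Lactate should lower YFP/CFP. The shift and scatter guide sample size, and without a shift a null result means nothing.
4. **Rinse and mount in one medium.** Different media could alter the fluorescence. If slides must wait overnight, keep them dark at 4°C with the response controls, since their shelf life is unknown.
5. **Image the sensor's own fluorescence.** Excite near 458 nm, collect donor and acceptor emission, and unmix the background so that it does not bias the ratio.
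6. **Calculate R = YFP/CFP for each lobe.** Use one value per brain, and keep lobes separate to avoid diluting a local effect. Binding reduces FRET, so higher R means less metabolite.
7. **Compare the γ and α lobes.** Expect knockdown to raise Laconic R in γ, where Ldh is enriched. This suggests that resting γ neurons make lactate. The α lobes have little Ldh and should not change.
8. **Repeat in Pyronic flies.** Expect lower γ lobe R, meaning more pyruvate. Opposite shifts in sensors that share fluorophores argue against an optical or fixation artifact.

Published support is limited to adult mushroom bodies, and it is not known how much fixation shrinks the response. Report directions rather than concentrations, and measure dynamics or flux live.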